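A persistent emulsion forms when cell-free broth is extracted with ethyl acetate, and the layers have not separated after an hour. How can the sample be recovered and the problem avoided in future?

Centrifuge the emulsion at 3,000 to 5,000 × g for 10 to 15 minutes in capped, solvent-compatible tubes, such as polypropylene. This usually gives two clear layers with a thin pad between them. Collect the upper ethyl acetate layer and re-extract both the pad and the aqueous phase, as the pad can trap product.

If it persists, dissolve sodium chloride in it to near saturation, roughly 30 g per 100 mL of broth, and spin again. Without a centrifuge, salt it and filter through Celite, rinsing with ethyl acetate. Freezing in a spark-free freezer and thawing is another fallback. Keep every fraction until you have assayed it.

Proteins, polysaccharides and biosurfactants stabilise these emulsions, so next time add 10 to 20% salt beforehand, use at least an equal volume of solvent, and invert gently with frequent venting instead of shaking. Three gentle extractions will recover more than one violent one. Try the conditions on 5 mL first.

If your target is a lipopeptide such as surfactin, the product itself is the emulsifier, and precipitation is easier. Bring the broth to pH 2 with hydrochloric acid, leave it overnight at 4 °C, centrifuge and extract the pellet with methanol. For acid-sensitive compounds, adsorb onto XAD-16 or HP-20 resin at 20 to 50 g/L, wash with water and elute with methanol.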